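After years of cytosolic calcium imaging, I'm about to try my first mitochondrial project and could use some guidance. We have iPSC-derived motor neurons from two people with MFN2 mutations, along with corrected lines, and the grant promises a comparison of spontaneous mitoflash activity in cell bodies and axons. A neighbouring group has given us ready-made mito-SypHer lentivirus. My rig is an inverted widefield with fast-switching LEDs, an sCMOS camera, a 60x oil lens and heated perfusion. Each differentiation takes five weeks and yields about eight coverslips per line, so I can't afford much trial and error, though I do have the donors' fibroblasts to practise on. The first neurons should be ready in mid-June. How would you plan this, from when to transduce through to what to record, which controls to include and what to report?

Your rig suits this well, and I'd settle the method in fibroblasts before June. SypHer flashes are matrix pH rises lasting roughly ten seconds, so your calcium analysis will largely transfer. Check that you can excite near 490 and 420 nm, collecting around 525 nm, with a red channel for TMRM. Practise with 10 to 20 nM TMRM, and find illumination that keeps the rate steady.

Titrate the virus and TMRM on spare neurons, trying multiplicities of about 1, 3 and 5, since fibroblast doses transfer poorly. Check the promoter now, because CMV often silences in these cells. Transduce a few days after final plating, at least seven to ten days before imaging. Sparse labelling lets you trace axons to their cell bodies.

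Record at 37°C in fresh, phenol-red-free medium containing TMRM, starting with 20 to 50 ms exposures and two ratio pairs per second, each with a TMRM frame, for three to five minutes. Flashes accompany brief depolarizations, so fewer flashes could mean fewer depolarizations or a weaker pH response. Find events in TMRM, then look for a simultaneous SypHer rise. This pairing may not hold everywhere, so first check that most drops produce a flash in your corrected neurons. Aim for five to eight neurons per coverslip, sampling axons at a consistent distance from the soma. Axonal events may be rare, so let the first batch set the recording time.

Allocate six coverslips per line to spontaneous activity with both probes, one to pH calibration and one as a spare. End recordings with 20 to 30 mM ammonium chloride to confirm responsiveness, or 1 to 2 µM FCCP to abolish flashes, cleaning the tubing afterwards. Image each mutant alongside its corrected line, blinded, across at least three differentiations, staggered to save time.

Report flash and depolarization frequencies per cell and per mitochondrial area, the fraction of depolarizations with a flash, amplitude, duration, resting ratio and mitochondrial length, separately for somata and axons. Size matters because MFN2 mutations can change how far a flash spreads and how easily you detect it. Track moving mitochondria, fix thresholds beforehand, include silent cells in the frequencies and show each donor pair by differentiation. If axonal flashes prove too scarce, you still have TMRM flickers as a separate measure.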